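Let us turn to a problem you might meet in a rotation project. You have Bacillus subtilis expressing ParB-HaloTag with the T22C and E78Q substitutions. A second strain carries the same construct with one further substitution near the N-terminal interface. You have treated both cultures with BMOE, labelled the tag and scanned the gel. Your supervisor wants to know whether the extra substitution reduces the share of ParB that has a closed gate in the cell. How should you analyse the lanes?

You should measure the dimer fraction, just as you would expect. Recall when that number lets us down. If we ask how much ParB is on the chromosome, it understates the answer for normal protein, which is apparently mostly open there. It overstates the answer for hydrolysis mutants, which also close off DNA.

Now look at what your supervisor asked. The question concerns conformation, so a closed clamp counts wherever it sits. And both strains carry E78Q, which gives the parent a strong signal from which a decrease can be seen.

So go ahead. Give chilled cells 0.5 mM BMOE for 15 minutes on ice, quench, label and run SDS-PAGE. In each lane, add up all the dimer bands and divide by the total ParB signal. Compare independent cultures, and check that the two proteins are similarly abundant. Run matched strains with the C-terminal reporter E279C to show that the chemistry worked. If that control holds steady while the T22C dimer falls, you have evidence that the substitution disfavours the closed gate.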